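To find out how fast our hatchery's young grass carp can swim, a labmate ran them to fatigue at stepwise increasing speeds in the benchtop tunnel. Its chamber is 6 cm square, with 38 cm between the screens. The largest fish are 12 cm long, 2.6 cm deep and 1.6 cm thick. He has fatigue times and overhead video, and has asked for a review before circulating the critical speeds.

Circulated now, these numbers would probably understate the carp's ability, perhaps by a fifth or more. The cross-section is A = π × 2.6 × 1.6 / 4 = 3.3 cm², so blockage b is about 0.09. This passes the familiar 10% rule, yet water accelerates unevenly around the body, and confined fish rely on faster beats and bursts even when their tails clear the walls.

The solid-blocking multiplier, 1 + 0.4(length/thickness)b^1.5, adds only about 8%, leaving most of the likely deficit. He should repeat the work as follows.

1. Set the side to √(A/0.02), rounded up to 13 cm. If the pump cannot manage that, 9 cm stays below a precautionary 5%.
2. Separate the screens by at least four body lengths, or 48 cm. Shorter chambers can themselves cost a tenth or more.
3. Check the video for tail amplitude flattening while frequency rises.

The 5% ceiling has not been shown to be safe. To trust the smaller option, he must compare size-matched carp near 2%, calibrating each section separately and keeping increments and fatigue criteria identical.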